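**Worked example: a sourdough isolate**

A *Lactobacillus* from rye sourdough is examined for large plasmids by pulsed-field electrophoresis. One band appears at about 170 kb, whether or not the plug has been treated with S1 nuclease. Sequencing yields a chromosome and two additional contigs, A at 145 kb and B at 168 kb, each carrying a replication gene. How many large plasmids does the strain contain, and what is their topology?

It is tempting to assign the band to B, call it linear, and dismiss A. However, one band sets only a minimum. B could be a circle that stays in the well until S1 opens it. A could be a linear plasmid of about 170 kb that assembled short. After S1, they would run together.

Prepare probes unique to A and B, confirm that they do not cross-hybridize, and apply each to a blot of both lanes, wells included. If A marks both bands while B marks the untreated well and the treated band, two plasmids share the position. Test B's closure by outward PCR and sequence the junction.

A signal in both bands would not prove A linear, since some circles migrate untreated. Digest each candidate with an enzyme that cuts it once, far from its putative ends. A circle gives one fragment near 170 kb. A linear molecule cut 60 kb from one end gives about 60 and 110 kb, though a single probe may show only one.

Until then, report at least one plasmid near 170 kb, possibly linear, with co-migration not excluded.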